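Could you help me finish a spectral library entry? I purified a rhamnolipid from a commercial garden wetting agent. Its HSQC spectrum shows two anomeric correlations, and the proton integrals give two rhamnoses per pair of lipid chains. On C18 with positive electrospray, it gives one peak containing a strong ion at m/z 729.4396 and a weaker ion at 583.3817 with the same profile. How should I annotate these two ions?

Annotate them as parent and fragment. The heavier ion is doubtful when it is a weak signal coeluting with a dominant mono-rhamnolipid, because electrospray can apparently add rhamnose as well as remove it. Your NMR data, however, establish two rhamnoses in the material before it reaches any source, so the ordinary reading holds.

Enter 729.4396 as the sodium adduct of the di-rhamnolipid and 583.3817 as its in-source fragment, formed by loss of 146.0579 Da. Assign the chains from MS/MS of the parent, and submit the entry as one compound.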